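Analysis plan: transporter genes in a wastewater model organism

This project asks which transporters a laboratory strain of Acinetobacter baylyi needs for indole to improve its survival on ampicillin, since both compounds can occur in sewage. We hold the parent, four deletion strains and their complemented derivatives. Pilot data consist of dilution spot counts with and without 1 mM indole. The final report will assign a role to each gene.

Assignments will rest on each strain's indole response curve. A deletion can raise or lower the concentration that protects, so the pilot alone could make a responsive strain look unresponsive. Support for such shifts is qualitative and largely from Pseudomonas, and we will assume no direction here.

Ampicillin will be adjusted to inhibit all strains strongly and similarly. Drug and drug-free plates will carry 0, 0.1, 0.25, 0.5 or 1 mM indole, be enclosed by concentration, and be counted at 24 hours. Unprotected strains will also receive 0.05 mM, 2 mM where tolerated, and neighbouring ampicillin doses.

Survival is the count with ampicillin divided by the count without it at the same indole level. Protection is log10 survival minus its value at zero indole. Empty spots will be entered as detection limits, and inhibitory indole levels will be flagged. Stray colonies will be retested after unsupplemented growth.

Any reproducible protection will classify a gene as not strictly required. "Required within the tested range" will be reserved for flat curves that complementation restores.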